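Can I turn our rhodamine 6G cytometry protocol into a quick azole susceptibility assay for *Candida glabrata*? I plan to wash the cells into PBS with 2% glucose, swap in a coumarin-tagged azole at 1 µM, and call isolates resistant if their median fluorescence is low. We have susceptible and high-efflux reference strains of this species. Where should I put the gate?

Check that your susceptible reference labels before drawing any gate. Split growing cultures of both references into PBS, PBS with 2% glucose, and YPAD. Add 1 µM probe for two hours, wash in PBS, and acquire at fixed settings with unstained cells. Look for a medium that labels the susceptible strain and separates the pair, favoring YPAD.

In *C. albicans*, your buffer recipe leaves even susceptible cells dark, whereas YPAD labels them. Whether that comes down to growth or to the medium's chemistry, you would choose your medium by the same test. Your species may behave differently in buffer.

Be prepared for no medium to separate the pair. YPAD does label *C. glabrata*, but susceptible and resistant strains give similar signals, sometimes as faint as high-efflux *C. albicans*. A low median can therefore come from a perfectly susceptible isolate.

Keep loading times equal, and interpret dark samples only when a susceptible *C. glabrata* control labels in that run. Drop the resistance gate, use the cytometer to describe accumulation, and classify your isolates by minimum inhibitory concentration.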